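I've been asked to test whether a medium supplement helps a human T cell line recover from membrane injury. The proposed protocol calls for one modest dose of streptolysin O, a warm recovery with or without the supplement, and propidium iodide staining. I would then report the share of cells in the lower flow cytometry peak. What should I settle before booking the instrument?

That lower peak needs a closer look. In mouse fibroblasts it can drift right and still pass a valley gate, although the drifting cells are likely incompletely resealed. One modest dose can also mask a difference. I should watch for both in T cells.

Outcomes aren't uniform between labs, so I'll run my own comparison, with four doses and toxin-free controls, each scored at the valley and at its control's upper boundary. If the valley lets shifted cells through, I'll try the boundary gate first. If the scores agree and the dim peaks stay put, I'll keep the valley.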